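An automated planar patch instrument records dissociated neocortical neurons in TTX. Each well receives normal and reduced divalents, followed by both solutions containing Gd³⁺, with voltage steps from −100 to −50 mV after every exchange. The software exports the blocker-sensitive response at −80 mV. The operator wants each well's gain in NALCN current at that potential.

Subtraction retains everything that low divalents recruit and Gd³⁺ blocks, potentially including a voltage-dependent outward current, U. With NALCN reversing at 0 mV, the response is

D(V) = gV + U(V).

Because the terms have opposite signs, the export can understate NALCN in every well. Near −100 mV, U appears minimal, which the operator should check by seeing D/V level off. Dropping U there gives g ≈ D(−100)/(−100), so

ΔI_NALCN(−80) ≈ 0.8 × D(−100).

This approximation sets no upper limit. If hyperpolarization reduces g, as it can in cell lines, the result falls short.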